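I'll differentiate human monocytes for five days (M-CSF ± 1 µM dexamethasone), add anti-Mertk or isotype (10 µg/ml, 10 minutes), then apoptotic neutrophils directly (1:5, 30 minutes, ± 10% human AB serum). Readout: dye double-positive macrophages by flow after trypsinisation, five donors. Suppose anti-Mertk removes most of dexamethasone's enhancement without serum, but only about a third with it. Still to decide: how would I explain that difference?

Serum could either weaken your blockade or give the macrophages another way to engulf cells. Soluble Mer might act as an antibody decoy, but 10% serum should supply roughly a few nanograms per millilitre at most, against 10 µg/ml of antibody that stays in the well. That excess of roughly a thousandfold or more makes meaningful neutralisation implausible.

Protein S deserves more thought, because serum supplies this Mertk ligand at roughly 10–30 nM after dilution, and it binds multivalently once it coats apoptotic cells. Your antibody is at about 67 nM, has a head start and works without serum, so substantial blockade should persist over 30 minutes. Some escape is possible, however, so the remaining two-thirds is an upper estimate of Mertk-independent enhancement.

The likeliest explanation is that dexamethasone's enhancement depends mainly on Mertk without serum, probably using macrophage-derived Gas6 or protein S, whereas serum adds opsonins such as C1q and iC3b that support parallel routes. These can compensate when Mertk is blocked. Compare absolute decreases too, since a larger enhancement in serum would shrink the fraction blocked. To confirm this reading, check that inhibition in serum plateaus with more antibody, then test whether heat-inactivated or complement-depleted serum restores antibody sensitivity.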